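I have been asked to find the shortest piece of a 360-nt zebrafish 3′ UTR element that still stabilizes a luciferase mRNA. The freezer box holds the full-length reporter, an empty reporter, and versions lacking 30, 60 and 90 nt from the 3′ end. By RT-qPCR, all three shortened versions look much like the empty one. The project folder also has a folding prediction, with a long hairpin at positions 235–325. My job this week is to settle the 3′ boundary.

I should cut past the entire hairpin before naming any boundary. The existing constructs end at 330, 300 and 270. Two leave part of the hairpin, which could mispair with the core, and even the cut outside it could disturb folding. All three might fail without having lost anything essential, and repeating them would not tell me.

I will make constructs ending at 234, 227 and 220, then continue inward. For each, retained activity is (construct − empty)/(full length − empty), with a cutoff chosen from the scatter of my controls.

The shortest reproducibly active construct sets my provisional boundary, ideally with active neighbors. If the one ending at 220 works, everything beyond 220 is dispensable in this reporter, however many longer versions failed. I will stop only when deeper cuts, including removal of the next whole domain, stay inactive.

Evidence for such recovery is thin, and misfolding is an untested explanation, so these clones are my check. If none recovers, the boundary stays within the last 30 nt.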